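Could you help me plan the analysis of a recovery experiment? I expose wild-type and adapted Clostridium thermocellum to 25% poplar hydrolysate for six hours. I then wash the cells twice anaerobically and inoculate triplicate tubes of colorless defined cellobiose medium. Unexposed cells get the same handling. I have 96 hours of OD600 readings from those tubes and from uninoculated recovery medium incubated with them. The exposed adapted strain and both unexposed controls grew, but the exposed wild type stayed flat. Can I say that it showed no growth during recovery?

Yes, you can report no detectable growth over those 96 hours, using your ordinary blank.

Flat readings become ambiguous when cells are measured in the colored hydrolysate itself. Both wild-type and adapted C. thermocellum can make poplar liquor paler, enough to give negative values against uninoculated medium, so a small gain in cells can disappear in the subtraction. In that setting you would need each culture's supernatant as its blank, or an independent biomass measurement. You washed the liquor away and measured recovery in colorless medium, so your tubes have no appreciable background color to lose.

I would proceed as follows.

1. Confirm from your records that the uninoculated tubes stayed clear and steady. This checks for contamination and precipitation in the medium.
2. At each time point, subtract the mean uninoculated reading from each culture reading, unless you already zeroed the instrument on those tubes.
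3. Plot every replicate separately, and compare starting values. Washing can lose cells, and a smaller inoculum takes longer to become visible.
4. Subtract each tube's starting value from its later values. Score growth where there is a sustained rise larger than the scatter among replicates.
5. Compare each exposed strain with its own unexposed control. Growth of the unexposed wild type shows that the medium and the washing procedure allowed recovery.
6. For tubes that grew, report the time needed to reach one common OD within the instrument's linear range. For the others, state that this value was not reached.
7. Describe the exposed wild type as showing "no detectable growth within 96 hours of transfer to recovery medium."

That wording does not claim that every cell died. A few survivors or a long lag could produce growth later, so keep incubating the tubes if eventual recovery matters to your question.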